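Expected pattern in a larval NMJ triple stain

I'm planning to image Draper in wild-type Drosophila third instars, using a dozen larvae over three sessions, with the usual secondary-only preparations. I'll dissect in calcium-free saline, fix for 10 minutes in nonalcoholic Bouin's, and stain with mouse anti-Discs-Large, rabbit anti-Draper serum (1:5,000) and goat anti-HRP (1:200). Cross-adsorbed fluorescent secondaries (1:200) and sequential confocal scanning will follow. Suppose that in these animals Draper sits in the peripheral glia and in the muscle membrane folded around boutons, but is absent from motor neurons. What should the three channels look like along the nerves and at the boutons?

I start with what each antibody sees. Anti-HRP binds neuronal glycans and will outline axons and boutons. Discs-Large is concentrated in the subsynaptic reticulum, the folded muscle membrane around type I boutons. The rabbit channel reports Draper plus anything else the serum binds.

Could that extra binding imitate the pattern? Secondary-only preparations cannot test it, and a Draper null would be the direct check. Still, at 1:5,000 I would expect tissue lacking Draper to show mostly faint background, and nothing here suggests a strong neuronal cross-reaction. Cross-adsorption and sequential scanning also make transfer from the other channels unlikely, given secondaries from a host such as donkey, as the goat primary requires.

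Resolution is the other consideration. Neuronal and muscle membranes lie only tens of nanometres apart, against a lateral confocal resolution of roughly 250 nm, and glial processes run closely between axons. Some overlap with HRP will therefore appear even with no neuronal Draper. However, large boutons are a few micrometres across and their reticulum extends several hundred nanometres or more outward, so central optical sections should still distinguish the surrounding signal, although projections may obscure it.

Along the nerves, I expect HRP-positive axons within a Draper-positive glial sleeve, with some Draper between axons and comparatively weak Discs-Large, which may mark glial junctions. Glial Draper should taper off near the start of the terminal. At the boutons, HRP should outline the beaded terminal, surrounded by Discs-Large halos that are thicker at type Ib than at type Is boutons. Draper should overlap those halos, perhaps patchily, extending outside the HRP outline and leaving bouton interiors largely dark. A thin rim of overlap with HRP is fully consistent with its absence from motor neurons.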